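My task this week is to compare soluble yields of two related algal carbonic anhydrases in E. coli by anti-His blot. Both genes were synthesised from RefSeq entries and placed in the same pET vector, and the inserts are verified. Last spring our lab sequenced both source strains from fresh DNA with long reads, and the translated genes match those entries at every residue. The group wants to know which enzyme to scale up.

Could either design encode the wrong protein? That happens when synthesis copies an unconfirmed reference, as with RefSeq rhesus lymphocryptovirus gH, whose probable in-frame assembly error near residue 614 removes a cysteine and sharply lowers expression. Here, though, our own genomes already confirm every residue independently, so I can proceed normally.

I will induce replicate cultures together, run dilution series of the soluble fractions at equal total protein, and normalise unsaturated bands to a total-protein stain. Whichever enzyme reproducibly gives more soluble product is the one I will recommend.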